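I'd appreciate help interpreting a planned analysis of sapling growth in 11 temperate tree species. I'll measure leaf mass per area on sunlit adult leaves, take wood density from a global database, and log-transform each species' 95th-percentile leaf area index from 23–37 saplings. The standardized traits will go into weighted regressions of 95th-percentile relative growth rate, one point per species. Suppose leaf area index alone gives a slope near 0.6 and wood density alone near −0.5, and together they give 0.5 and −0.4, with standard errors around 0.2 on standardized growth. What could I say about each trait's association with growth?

I first wonder whether leaf area index and wood density are so correlated that the regression cannot separate them. The slopes let me check. With standardized traits, each slope alone equals its joint slope plus the other trait's joint slope times their correlation. Going from 0.6 to 0.5 implies a correlation near −0.25, and going from −0.5 to −0.4 implies about −0.2. Weighting makes this approximate, but the variance inflation is only around 1.05. Trouble would need a correlation nearer 0.8 in magnitude, so I can dismiss that concern for this pair.

Next I consider that the traits come from different material. Leaf area index describes the saplings, whereas database wood density mostly describes adults grown elsewhere. A constant offset or proportional difference disappears on standardizing. Species-specific differences do not cancel, and would most likely weaken the density slope and leave its adjustment of leaf area index slightly incomplete. To reverse the reading, they would have to substantially reorder the species, which seems unlikely because light-wooded and dense-wooded temperate trees generally remain so across ages and sites. Adult sun-leaf mass per area has a similar mismatch, but it enters neither of these coefficients.

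I would therefore say that species with higher upper-end leaf area index tend to have faster upper-end growth, that denser-wooded species tend to grow more slowly, and that the two associations are largely independent. Holding the other trait constant, one standard deviation more log leaf area index goes with about 0.5 standard deviations more growth, and one more of density with about 0.4 less. With eight residual degrees of freedom, the rough 95% intervals are 0.04 to 0.96 and −0.86 to 0.06. The first is modestly supported, while the second is suggestive and narrowly includes zero. Together they explain roughly half the variance among species, but I could not claim that either is the stronger predictor or a demonstrated cause.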